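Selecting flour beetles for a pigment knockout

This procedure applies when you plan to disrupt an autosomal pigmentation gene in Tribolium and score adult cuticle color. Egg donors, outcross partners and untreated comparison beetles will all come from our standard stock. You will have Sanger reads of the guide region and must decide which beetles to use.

A sequence trace represents only the chromosomes that amplified. In one nominally wild-type cricket colony, a period null deletion makes homozygotes resemble failed reactions, while carriers should read normally. Treat this as a possibility to check in beetles.

1. Pass uninjected beetles showing two target alleles, because both chromosomes amplified. Also pass unedited offspring of two parents verified for sequence and copy number throughout the gene.
2. Test all others by replicate target-exon qPCR against a single-copy autosomal reference. Calibrate on an uninjected beetle with two alleles there. Validate locally, because accuracy cannot be assumed.
3. Retain ratios near 1 and rerun borderline values. Check those near 0.5 or zero at a second exon, since primer mismatch can mimic loss.
4. Remove confirmed carriers as a first remedy. Recheck offspring and apparent edited homozygotes, since an edit opposite a deletion would look homozygous.

Why does this happen? In the crickets, the deletion is known to block amplification, and its transcripts lack the start codon. It probably explains most of their abnormal rhythms too, although background mutations may contribute. Counting copies cannot establish a phenotype's cause, and that question changes none of these steps. Use only beetles with two intact copies.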